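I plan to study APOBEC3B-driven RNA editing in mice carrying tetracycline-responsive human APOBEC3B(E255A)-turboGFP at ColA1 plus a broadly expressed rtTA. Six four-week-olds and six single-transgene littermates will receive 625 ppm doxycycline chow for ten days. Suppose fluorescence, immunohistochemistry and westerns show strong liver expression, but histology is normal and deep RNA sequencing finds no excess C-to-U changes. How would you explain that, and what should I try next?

Your expression assays show that the protein is present, so the question is whether it can deaminate, and the construct's name matters here. Glutamate 255 is the catalytic residue in APOBEC3B's active C-terminal domain, where it shuttles protons during the attack of zinc-bound water on cytosine. E255A is the standard catalytically dead substitution. The N-terminal domain helps bind nucleic acid but won't supply meaningful replacement activity. The mutant can still be abundant, fluorescent and recognised by antibodies.

The turboGFP fusion could in principle reduce activity too, but APOBEC3B generally tolerates C-terminal tags, and no tag effect is needed to explain a negative result once that glutamate is gone. Likewise, short induction or insufficient sequencing depth could conceal weak editing by an active enzyme, but more doxycycline, time or reads won't rescue this one.

The absence of excess C-to-U changes is therefore the expected result, and normal histology is consistent with it. You would have shown that ten days of inactive protein causes no obvious liver damage or detectable editing, which tells you nothing about whether wild-type APOBEC3B edits RNA in mice.

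Sequence the transgene to confirm that it really is E255A, then obtain the matching wild-type APOBEC3B-turboGFP line at ColA1 with the same rtTA. Keep E255A as your deaminase-dead control alongside the doxycycline-fed littermates, and compare at similar protein levels. Confirm activity in RNase-treated liver lysates using a single-stranded DNA substrate containing TC, expecting activity above background only with wild type. Pilot a shorter or lower-dose induction with close welfare monitoring, since strong expression of active enzyme may be toxic. Then look for wild-type-specific C-to-U changes, particularly in UC contexts, and sequence DNA from the same tissue so that genomic C-to-T mutations aren't counted as RNA edits.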